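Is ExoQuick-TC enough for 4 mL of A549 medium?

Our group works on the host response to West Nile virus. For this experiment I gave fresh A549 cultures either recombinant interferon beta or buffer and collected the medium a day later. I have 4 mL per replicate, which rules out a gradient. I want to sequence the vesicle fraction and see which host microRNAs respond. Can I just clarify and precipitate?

Yes, you can. Extra treatment matters when medium contains flavivirus particles, which precipitate alongside vesicles and bring their own RNA. In that case, heating to 56°C with RNase A already present opens the more fragile virions and digests their contents. Your cultures received only interferon or buffer, so they have no virions to remove, and heating would risk cargo for no gain. Clarify the medium, precipitate according to the kit instructions and extract RNA, handling both groups alike. Describe the product as a mixed vesicle preparation.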